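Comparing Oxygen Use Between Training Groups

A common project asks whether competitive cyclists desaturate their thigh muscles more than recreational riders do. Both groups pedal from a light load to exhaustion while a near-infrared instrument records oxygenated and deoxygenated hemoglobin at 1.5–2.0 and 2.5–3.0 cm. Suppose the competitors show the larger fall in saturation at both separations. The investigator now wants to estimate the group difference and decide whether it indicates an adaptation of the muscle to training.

The natural first move is to average the two separations, since they agree, and compare the groups with a t test. This can mistake a difference in fat for a difference in muscle. Multi-distance instruments largely cancel thin absorbers such as pigment, which barely affect the slope of log amplitude against distance. Fat lies within both sampling volumes, however, and its saturation changes less during exercise. If recreational riders carry a few more millimeters of it, both pairs may show smaller falls even when the muscles behave identically.

The group comparison should therefore follow these steps.

1. Obtain adipose thickness at the probe position for every rider in both groups.
2. Add the oxygenated and deoxygenated forms, which include myoglobin, to give HbT for each pair. Saturation is 100 × oxygenated/HbT.
3. Express each fall as saturation at the light load minus saturation at exhaustion. Rest is a poorer reference because tissue geometry and blood flow may shift once pedaling begins.
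4. Evaluate 100 × (HbT_long − HbT_short)/HbT_short. Values above zero suggest layering, since the deeper muscle carries more hemoglobin.
5. Plot fall against thickness for each pair, marking the groups. Fit fall = a + b × thickness and report the confidence interval with b. A negative slope is consistent with dilution, whereas a flat one settles little if the sample or thickness range is small.

The plot deserves the most attention. Fitness and sex may both vary with thickness, so look for the trend within groups and within each sex. Then fit fall = a + b × thickness + c × group, where c estimates the group difference at equal thickness. If the groups barely overlap in thickness, the data cannot reliably separate training from fat.

Falls that depend on thickness should be reported as probably attenuated. Evidence for the effect is still limited and correlational, and adjustment does not yield true muscle saturation. Without thickness data, fat's share of the group difference is unknown, and the claim of adaptation remains unproven.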